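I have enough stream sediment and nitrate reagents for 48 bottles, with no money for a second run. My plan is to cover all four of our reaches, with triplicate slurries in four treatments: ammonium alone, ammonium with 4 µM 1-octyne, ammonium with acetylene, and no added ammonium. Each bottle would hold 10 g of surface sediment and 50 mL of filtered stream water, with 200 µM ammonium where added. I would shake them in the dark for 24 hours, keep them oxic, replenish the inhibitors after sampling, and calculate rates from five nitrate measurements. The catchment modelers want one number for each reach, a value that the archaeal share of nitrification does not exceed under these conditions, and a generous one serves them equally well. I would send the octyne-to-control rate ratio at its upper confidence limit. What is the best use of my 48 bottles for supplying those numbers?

The modelers want a ceiling, so what matters is whether anything could push your ratio below the true archaeal share. Errors that push it up cost them nothing.

Most of the weaknesses of octyne push it up. If the sediment soaks up some inhibitor and bacteria keep working, their nitrate gets counted as archaeal. The same goes for any comammox bacteria that escape inhibition, and archaea relieved of competition might speed up a little. These would matter if you were estimating the share itself, but they leave a ceiling intact.

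The dangerous direction is octyne suppressing the archaea. That becomes a real concern at higher doses, but at 4 µM I expect little of it, since their enzyme is much less sensitive than the bacterial one. Nitrate loss could also lower the ratio, because an equal loss takes proportionally more from the smaller rate. However, oxic shaking limits denitrification, darkness limits algal uptake, and your acetylene bottles give you the background nitrate change to subtract from both rates.

Measuring nitrate alone could mislead if nitrite builds up. But that is likelier in the faster, uninhibited bottles, where it would shrink the denominator and again raise the ratio. Running short of ammonium would do the same. And although 200 µM ammonium may favor bacteria more than the stream does, the request is for these conditions, so that does not undermine your number.

You could move the bottles without added ammonium into a fourth replicate of the other treatments, since they do not enter the ratio. That would tighten the confidence limit, but a tighter limit is worth nothing extra to the modelers, and those bottles do show whether the amendment changed the rate. With triplicates, a slow or noisy reach may give a ceiling near 100 percent, which is still an honest answer.

I am fairly confident that your design supplies what they need. Run the four reaches, four treatments and three replicates as planned, and send the upper confidence limits.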